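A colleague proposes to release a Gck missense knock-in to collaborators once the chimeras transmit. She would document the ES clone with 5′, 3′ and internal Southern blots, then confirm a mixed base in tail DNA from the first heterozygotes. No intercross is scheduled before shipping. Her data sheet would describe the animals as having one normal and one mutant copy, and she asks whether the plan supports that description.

The plan identifies carriers but does not count their copies. A mouse with one normal chromosome and a second bearing normal and mutant copies in a long tandem duplication can pass every proposed test. The recipients would then miscount normal copies and could score homozygotes as heterozygotes.

One inexpensive addition resolves this without delaying shipment for breeding. She should run digital PCR on the tail DNA and on wild-type DNA, measuring both forms of the altered exon against a reference on another autosome. The copy number equals 2 × (target/reference in the heterozygote) ÷ (target/reference in wild type). Her description predicts two copies and a normal-to-mutant ratio of 1:1, while a retained copy gives three and 2:1. The measurement must come from the line being shipped, since the clone cannot reveal a change that arose afterward.

I would approve release with a result of two. With three, confirmed from a fresh biopsy, she should hold the shipment and bring forward another clone.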